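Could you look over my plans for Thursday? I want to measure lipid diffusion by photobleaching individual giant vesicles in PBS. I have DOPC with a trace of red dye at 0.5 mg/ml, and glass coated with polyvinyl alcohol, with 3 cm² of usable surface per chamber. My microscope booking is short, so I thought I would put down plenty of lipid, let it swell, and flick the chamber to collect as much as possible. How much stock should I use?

Use only about 8 µl, and leave out the flicking. PBS contains enough salt that the vesicles develop as tightly packed domes anchored to the coating. A flick works in dilute buffer, where they are already separate spheres, but yours would come away in clumps and look like bunches of touching rings. Extra lipid adds to the crowding. Don't reach for the sonicator either, since even seconds leave smaller vesicles with tubules inside.

Here is what I would do.

1. Distribute the stock uniformly. The volume is 1.3 µg/cm² times 3 cm², divided by 0.5 mg/ml, or 7.8 µl.
2. Allow at least two hours under vacuum, then an hour in 1 ml of PBS at room temperature.
3. Hold your tip just over the surface and softly draw up and return 200 µl.
4. Move the sample with a cut tip onto glass treated for five minutes with 3 mg/ml beta-casein.

The yield of singles has not been quantified, so rehearse before Thursday. If the transferred sample still contains bunches, use less lipid.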